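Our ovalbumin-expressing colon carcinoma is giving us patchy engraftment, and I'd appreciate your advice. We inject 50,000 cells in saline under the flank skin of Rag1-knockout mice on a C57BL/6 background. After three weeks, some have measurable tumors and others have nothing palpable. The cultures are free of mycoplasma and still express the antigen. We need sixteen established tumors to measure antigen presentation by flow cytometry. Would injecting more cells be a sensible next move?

Yes, increase the cell number. That remedy can disappoint in immunocompetent hosts, where CD8 cells attack a strongly antigenic graft before it establishes. For those animals, 200 µg of anti-CD8 given once intraperitoneally at inoculation can secure engraftment, with numerous CD8 cells showing exhaustion markers about three weeks later. It also calls for undepleted treated controls and CD103 staining in immunotherapy work, since early immune blockade can compromise later cures.

Your hosts, however, lack Rag1 and have no mature T or B cells. There is no CD8 T cell response to remove, and your small inoculum is the likelier explanation.

Run an ordinary titration, perhaps with 250,000, one million and 2.5 million cells in a few mice each. Harvest cultures while they are actively growing, check viability, keep the suspension cold and inject promptly. Mix before loading each syringe and watch for leakage as you withdraw the needle. Then choose the lowest dose that gives consistent tumors on your schedule within humane size limits, and use it for your sixteen mice.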